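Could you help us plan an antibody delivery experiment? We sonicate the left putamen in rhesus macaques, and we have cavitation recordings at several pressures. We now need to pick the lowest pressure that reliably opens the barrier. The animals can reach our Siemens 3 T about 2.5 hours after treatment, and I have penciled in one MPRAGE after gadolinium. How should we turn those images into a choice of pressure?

A quick reading of those MPRAGE images could make you choose too high a pressure, because faint openings blend into surrounding tissue and get scored as failures. Substituting FLASH risks the opposite mistake, since vessels carrying contrast can pass for successful openings.

1. Move MPRAGE before the injection and use it for registration.
2. Make the post-contrast scan T1-SPACE, the T1-weighted 3D variable-flip-angle turbo spin echo. This is the change that matters most, as it darkens flowing blood while leaving leakage bright. Start from the Siemens T1 preset with TR 700 ms, TE around 6.4 ms and 0.5 mm isotropic resolution.
3. Give 0.1 mmol/kg at your 2.5-hour mark. Pilot the wait before imaging, then standardize it.
4. Delineate enhancement throughout the beam path, rejecting veins and choroid plexus. Take the lowest pressure that repeatedly produces putamen foci with no counterpart on the right.

Support for this sequence is mostly visual, and groups disagree about it. Before committing, collect post-contrast gradient echo images too, and compare (target mean − mirrored mean) / noise standard deviation.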